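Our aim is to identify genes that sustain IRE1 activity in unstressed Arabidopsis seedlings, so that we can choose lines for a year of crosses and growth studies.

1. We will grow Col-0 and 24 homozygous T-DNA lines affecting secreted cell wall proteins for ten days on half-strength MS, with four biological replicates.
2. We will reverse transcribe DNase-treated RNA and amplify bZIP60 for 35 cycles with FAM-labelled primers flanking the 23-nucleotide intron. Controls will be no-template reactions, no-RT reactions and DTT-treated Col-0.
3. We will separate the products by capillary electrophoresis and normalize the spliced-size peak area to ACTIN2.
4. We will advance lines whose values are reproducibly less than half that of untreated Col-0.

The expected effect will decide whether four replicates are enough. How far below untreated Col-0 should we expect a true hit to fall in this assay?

A hit can fall only as far as the untreated Col-0 signal stands above background, so I first need to know how much spliced bZIP60 an unstressed seedling contains. IRE1 is largely quiet without ER stress. On ordinary half-strength MS, I expect nearly all of the transcript to be unspliced, with the spliced form at trace levels.

The flanking primers make that trace harder to measure. Both forms compete in one reaction, and by 35 cycles the abundant unspliced product will probably have driven it to a plateau. The spliced peak could then be absent, or be a small bump that is hard to distinguish from minor products and baseline noise. Dividing its area by ACTIN2 will not make it quantitative.

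I am not worried about resolution, since capillary electrophoresis easily separates products 23 nucleotides apart. Genomic DNA is covered by DNase and the no-RT reactions, and would give the longer product anyway. The no-template reactions cover reagent contamination. DTT will show that I can detect strongly induced splicing, but that says little about measuring a decrease from the resting level. Nothing in the outline shows what the peak looks like when IRE1 activity is absent.

So I expect a true hit to look about the same as untreated Col-0, with both at or near the detection floor, even if its real activity is much lower. I am fairly confident of this, although a small measurable basal peak is possible. More replicates would not create the missing range, and ratios of tiny peaks could pass the twofold cutoff for technical reasons, committing a year to the wrong lines.

I would therefore postpone the 24 lines and pilot a qPCR assay specific for the spliced junction, comparing untreated Col-0 with an ire1a ire1b double mutant grown alongside it. The mutant would define the floor, including any mispriming on unspliced transcript. Only if Col-0 stands reproducibly several times above it would I run the screen, using that gap and its scatter to set the replicate number. Otherwise, this readout cannot support choosing lines for reduced basal activity.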